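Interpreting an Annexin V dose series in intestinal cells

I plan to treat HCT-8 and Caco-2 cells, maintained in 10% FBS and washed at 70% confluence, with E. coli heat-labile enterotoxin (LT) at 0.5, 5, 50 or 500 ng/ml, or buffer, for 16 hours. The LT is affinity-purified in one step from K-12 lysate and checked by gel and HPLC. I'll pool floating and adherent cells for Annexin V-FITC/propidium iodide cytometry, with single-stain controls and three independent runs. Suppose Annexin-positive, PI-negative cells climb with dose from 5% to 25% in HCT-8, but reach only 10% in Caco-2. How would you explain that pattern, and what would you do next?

From the cell's side, LT binds surface GM1, travels to the endoplasmic reticulum and raises cAMP within roughly an hour or two. Your cells then spend most of the night under sustained signalling, long enough for susceptible ones to begin apoptosis. Pooling the floaters keeps those that let go.

They also meet whatever co-purified, and a gel and HPLC won't exclude LPS, which would rise with dose. However, even an equal mass of LPS would be only 500 ng/ml, and intestinal lines generally respond weakly to it, so it is unlikely to explain a fivefold rise.

Next comes detachment, which can injure membranes, and cells left in suspension can start dying. Your buffer controls share that experience, though, and sit at about 5% in HCT-8. Handling would have to harm treated cells selectively, and torn cells would mostly admit PI. Gentle detachment and prompt staining in calcium-containing buffer should suffice.

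I would read this as dose-dependent early apoptosis caused by LT, with HCT-8 more susceptible at 16 hours. Caco-2 may take up less toxin, respond more slowly or resist death downstream. Compare each line with its own baseline, and check the double-positive fraction in case Caco-2 cells have already progressed further. Then run an 8 to 48 hour time course with cleaved caspase-3 and a pan-caspase inhibitor, and measure toxin binding and cAMP in both lines. Boiled LT will test for heat-stable contaminants, while the B subunit alone and forskolin will help separate receptor binding from cAMP signalling.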